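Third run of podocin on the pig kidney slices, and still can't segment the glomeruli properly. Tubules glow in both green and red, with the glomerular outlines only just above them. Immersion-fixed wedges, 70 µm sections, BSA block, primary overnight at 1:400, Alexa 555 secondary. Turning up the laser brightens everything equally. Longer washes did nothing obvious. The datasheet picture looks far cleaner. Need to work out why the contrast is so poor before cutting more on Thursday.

Tubular autofluorescence is my best bet, given the glow in both channels, probably with podocin masked by fixation. I can test this on spare sections before Thursday.

1. I'll image unstained and secondary-only sections at identical settings. Equal glow means autofluorescence, so I'll switch to Alexa 647. Extra glow with secondary calls for a pig-adsorbed one and 5% host serum.
2. I'll try pH 9 Tris-EDTA at 85 °C for 30 minutes, then primary at 1:100 for 48 hours with 0.3% Triton.
3. If tubules still dominate, I'll try 0.1% Sudan Black in 70% ethanol for 20 minutes, keeping 555 because it adds far-red background.

If only the surfaces label, I'll cut at 20 µm. If no capillary loops appear, I'll check the antibody's pig reactivity or try nephrin.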